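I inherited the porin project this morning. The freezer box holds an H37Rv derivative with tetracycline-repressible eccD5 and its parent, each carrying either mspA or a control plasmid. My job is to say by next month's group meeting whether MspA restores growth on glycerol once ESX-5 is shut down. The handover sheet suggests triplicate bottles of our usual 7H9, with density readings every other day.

The broth could decide my answer. MspA makes me think of copper, but the zinc in 7H9 can inhibit this sort of strain by itself, so both must go. Otherwise I could mistake complete rescue for partial rescue. The parent with mspA would look fine regardless, whereas the conditional strain may suffer even before repression. Perhaps it cannot detoxify what the porin admits, though that is unproven.

For a litre, I will weigh out Na₂HPO₄ (2.5 g), KH₂PO₄ (1 g), monosodium glutamate and ammonium sulfate (0.5 g each), MgSO₄·7H₂O (50 mg), pyridoxine hydrochloride (1 mg), and biotin and CaCl₂ (0.5 mg each). My only supplements will be 0.5% glycerol and 0.01% tyloxapol. Iron is tolerated, so 40 mg/L ferric ammonium citrate is my fallback for poor growth.

I will pre-deplete for three days with 100 ng/mL anhydrotetracycline, wash, seed at OD600 0.01 and redose weekly. Single-metal add-backs will show what our strain tolerates. I want repressed porin bottles matching unrepressed ones, repressed vector bottles stalled, no growth without glycerol, EccD5 still depleted and the lipid PDIM retained.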